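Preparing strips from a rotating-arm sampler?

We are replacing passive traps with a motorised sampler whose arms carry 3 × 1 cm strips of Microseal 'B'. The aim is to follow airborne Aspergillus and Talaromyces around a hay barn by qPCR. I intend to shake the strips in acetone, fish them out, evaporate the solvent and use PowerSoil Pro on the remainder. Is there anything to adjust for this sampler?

Releasing spores with acetone or ethanol and extracting the dried remainder can cost you all of your signal, so a good catch reads as nothing. The mechanism is unresolved, and mounting the film on a rotor leaves that preparation unchanged.

Extract the strip itself. Fold it loosely in half with just the edges touching, and place it in a PowerSoil Pro bead tube with 800 µL of lysis solution. Beat at 4.5 m/s for two sets of three 45-second cycles, with 15-second pauses and ice after each set. Complete the kit protocol and elute in 36 µL of C6.

On modest evidence, your film and kit can give roughly film-free yields for those fungi when they are dried on from liquid. The fraction recovered from real airborne deposits is unknown. Don't rely on detection below about 100 spores per strip, and allow for an occasional miss above that.

If you need a different tape for the arms, test it with known spore doses before sampling, however well it survives the beads, because some adhesives give poor yields. Otherwise, keep your film and drop the acetone.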